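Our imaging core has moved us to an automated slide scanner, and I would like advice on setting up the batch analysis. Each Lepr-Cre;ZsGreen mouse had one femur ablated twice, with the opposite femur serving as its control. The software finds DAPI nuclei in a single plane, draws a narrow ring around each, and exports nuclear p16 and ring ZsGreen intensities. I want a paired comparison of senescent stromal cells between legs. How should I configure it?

Add cell identity stains before running the batch. A ring around an adipocyte's flattened nucleus picks up its thin ZsGreen rim, so the software will call it stromal. Repeated ablation produces many such adipocytes from labeled stroma, and they are the likeliest source of extra p16.

1. Stain for perilipin and LepR alongside p16, using neighboring sections if you run out of channels.
2. Give the classifier three ZsGreen categories: perilipin-outlined adipocytes, LepR-positive stroma without perilipin, and everything else.
3. Check its calls against confocal z-stacks. One plane may not distinguish a fat cell's nucleus from a stromal nucleus pressed against it. If the calls disagree, score from the stacks.
4. Export total and p16-positive counts per marrow area for each category and femur.
5. Divide each category's positives by its total to get its rate, and by all positive ZsGreen cells to get its share.
6. Compare abundance and rate between legs, keeping the sexes apart.

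A fattier leg can contain many more double-positive cells with no change in its stroma. Look for a higher rate in the stromal category before attributing anything to it.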